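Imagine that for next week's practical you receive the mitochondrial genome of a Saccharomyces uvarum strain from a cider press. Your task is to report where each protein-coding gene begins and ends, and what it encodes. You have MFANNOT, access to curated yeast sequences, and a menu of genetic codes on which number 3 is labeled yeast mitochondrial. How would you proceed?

Run the genome twice, under codes 3 and 4, and do likewise with the curated S. cerevisiae reference, where you know the answers. Code 3 is correct for your organism, yet with it MFANNOT can open genes at AUA and get their 5′ ends wrong. The likeliest reason is that AUA means methionine in code 3, while in code 4 it means isoleucine.

Now, without tidying anything, set the core gene starts beside those of curated homologs. Short shifts count as well as long ones, in both directions. Does an AUA under code 3 become the conserved AUG under code 4? If both runs chose the same wrong start, I would change my mind about that gene and look for an ordinary start or intron miscall. Code 4 can still leave clipped or overlong genes for you to mend.

Remember also that code 4 writes leucine at CUN, where your yeast puts threonine, so you cannot hand in its proteins. Wherever it brings back the conserved starts, take its coordinates as your working annotation and do the translation yourself in code 3.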